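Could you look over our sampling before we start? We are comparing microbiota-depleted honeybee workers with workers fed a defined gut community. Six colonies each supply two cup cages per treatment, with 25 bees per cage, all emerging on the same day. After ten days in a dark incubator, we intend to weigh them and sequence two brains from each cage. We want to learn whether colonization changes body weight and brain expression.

Keep the bodies, and use their cuticular hydrocarbons to decide which brains to sequence. Even in darkness, workers of one age split into nurse-like and forager-like states by day 8. State can be associated with about ten times as many brain genes as microbiota, and whichever group happens to contain more forager-like bees will also tend to weigh less.

1. Sample about ten bees per cage at random. Add references from the source hives, namely nurses with pollen-filled guts and returning pollen foragers.
2. Weigh each body and gut. While removing the brain, grade the hypopharyngeal glands blind, from 1 for degenerated to 5 for fully developed.
3. Freeze the gutted thorax and abdomen at −80°C. Do not wash or homogenize them.
4. Soak them in hexane for ten minutes, reduce the extract to about 100 µL, and analyze it by gas chromatography–mass spectrometry, spreading treatments evenly over runs.
5. Remove failed extractions, non-hydrocarbons, compounds never reaching 0.1%, and compounds present in fewer than half the samples of every treatment. Express peaks as fractions of total hydrocarbon area.
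6. Cluster with Euclidean distances and Ward's criterion, naming clusters after their reference bees. Verify separation by Bray–Curtis ordination, allowing intermediates. Forager-like bees should average lower weights and gland grades.
7. Count states per cage and treatment. Using all randomly sampled bees, test for a colonization effect on state with a binomial mixed model, with random effects for cage within colony.
8. Follow a rule written beforehand: balance states between treatments, or keep only the commoner state if the other is rare. If colonization alters state, choose randomly instead and present adjusted and unadjusted results, because adjustment removes some real effect.
9. Fit expression ~ treatment + state + batch with the same random effects, and analyze weight likewise. Use a hypergeometric test for excess overlap between treatment and state genes.

The benefit of this correction has not been tested directly, so compare your fits with and without state.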